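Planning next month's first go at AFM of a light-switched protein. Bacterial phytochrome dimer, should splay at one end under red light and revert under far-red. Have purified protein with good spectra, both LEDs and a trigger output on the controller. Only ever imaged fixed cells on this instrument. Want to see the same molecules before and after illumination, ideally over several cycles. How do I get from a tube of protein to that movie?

I'd adsorb the protein loosely on mica, image by tapping in buffer, and alternate illumination with scans of one small field. Both states usually last minutes or longer, so an ordinary AFM can work. Allow a few sessions.

- First, confirm switching with your LEDs in a spectrophotometer and measure dark reversion. Use your imaging buffer, starting with 20 mM HEPES, pH 7.5, 50 to 150 mM KCl and 5 mM MgCl2. Work under dim green light.
- Check the AFM laser wavelength. Many are around 650 to 690 nm and will drive the switch themselves, so you ideally want 830 nm or longer.
- Practise on plasmid DNA in liquid, using sharp probes of about 0.1 N/m. Your cell probes may be too blunt.
- Deposit about 1 to 10 nM protein on freshly cleaved, uncoated mica for five minutes, rinse and keep it wet. Adjust to get 10 to 20 separate dimers in a 300 nm field.
- Let drift settle, then scan with 256 pixels per line, a few lines per second, a free amplitude of 1 to 3 nm and a setpoint near 90%.
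- Reset with far-red, take three frames, illuminate with red and take three more. Repeat for five cycles, using the trigger to gate the LED drivers. Start with 30 to 60 second exposures between frames, since light can deflect the cantilever.

Adhesion will take the most tuning. Sticky coatings such as polylysine hold proteins still but may slow their shape changes, so accept some movement as long as you can identify each dimer in the next frame. If molecules wander too far, lower the KCl, and only then try dilute aminosilane on the mica, checking that they still switch. If they stay put but switch slowly or never, drop any coating and raise the salt before turning up the light. Pretreating bare mica with 1 M KCl for 30 minutes, then rinsing into imaging buffer, may also loosen its grip.

Measure the lobe separation at the splaying end, and include dummy cycles with the LEDs off to reveal tip effects. If single dimers are noisy, align and average about ten at the same point in the cycle. Expect only some dimers to respond, because red light gives a mixture of states.

Before attempting the movie, image samples illuminated in the tube. They show what change to look for and give you a fallback result.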